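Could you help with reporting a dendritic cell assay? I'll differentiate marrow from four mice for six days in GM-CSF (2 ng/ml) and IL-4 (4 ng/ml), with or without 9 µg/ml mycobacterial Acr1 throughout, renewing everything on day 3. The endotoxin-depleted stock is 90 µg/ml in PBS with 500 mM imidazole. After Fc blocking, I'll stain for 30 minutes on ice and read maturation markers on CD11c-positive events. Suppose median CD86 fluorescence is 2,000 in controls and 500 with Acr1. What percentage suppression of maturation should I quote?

Your medians give a 75% fall, but attributing it to Acr1 depends on what else differs between the wells. Reaching 9 µg/ml from a 90 µg/ml stock means that the stock makes up a tenth of the culture. Your treated cells therefore also receive 50 mM imidazole for six days, renewed on day 3, and the controls as described receive none. Diluting the medium by 10% is minor, but that much imidazole is not. It is a membrane-permeant weak base that disturbs endosomal and lysosomal acidification at millimolar concentrations, and here it also adds roughly 50 mOsm or more and may shift the pH. Endotoxin depletion does nothing about this.

At that exposure, I would expect poor growth, disrupted differentiation and probably substantial cell death, even without protein. Fc blocking and a CD11c gate won't exclude dying cells, and the survivors may be a different population from your controls. Either could readily accompany a fourfold drop in CD86. A viability dye would help, but living cells would still have developed in imidazole. Even a matched buffer control wouldn't reliably cancel the problem, because you would be measuring Acr1's effect in badly stressed cultures with little CD86 left to lose.

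I wouldn't quote any percentage suppression by Acr1 from this design. You could say only that median CD86 was 75% lower with a preparation delivering both Acr1 and 50 mM imidazole, and the buffer could explain all of it. Dialyse or desalt the protein into PBS, recheck its concentration and endotoxin, and give controls an equal volume of the final buffer. Include a 50 mM imidazole-only arm to show what the original buffer does, and record viability and CD11c-positive yield. If the reduction persists in live cells, report it as a background-corrected reduction in CD86, calling it suppressed maturation if MHC II and the other markers agree.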